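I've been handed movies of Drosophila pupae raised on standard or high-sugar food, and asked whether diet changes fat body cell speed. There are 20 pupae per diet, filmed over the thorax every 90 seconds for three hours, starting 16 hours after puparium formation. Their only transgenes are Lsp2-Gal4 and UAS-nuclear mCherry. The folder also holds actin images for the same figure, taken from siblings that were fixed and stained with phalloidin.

Actin pictures next to migration speeds make me ask what was bound to the filaments while the cells were moving. With this driver, live expression of Utrophin-GFP or GMA-GFP alters speed, and GMA-GFP does so while the actin looks fine. Had this job needed live actin images, I'd have chosen LifeAct-GFP and checked it against cells carrying just a nuclear label.

But the phalloidin went onto fixed siblings. The filmed cells contained no actin probe, so there is no probe effect to measure, and I can analyse the movies as they are.

I'll track nuclei automatically in Z projections, keep tracks of 90 minutes or more, and fix any wrong links. Each cell's speed is its path length divided by its track duration. I'll average those within each pupa and report the difference between diets with a confidence interval, counting pupae as replicates. Both groups share a body region and frame interval, so the comparison is direct. The phalloidin images can go alongside, labelled as fixed tissue.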